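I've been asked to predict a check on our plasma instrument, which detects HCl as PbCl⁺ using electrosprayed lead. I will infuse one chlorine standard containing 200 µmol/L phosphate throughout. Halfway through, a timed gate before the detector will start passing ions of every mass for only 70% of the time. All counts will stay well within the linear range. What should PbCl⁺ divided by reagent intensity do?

Detector overload could bend the ratio, but the counts will be too low for that. I am still dividing by something that falls, which misleads whenever the numerator responds differently. Calcium imaging ratios drift for that reason, as their two signals fade unequally.

Adding phosphate does this to lead, a chloride-selective metal as its aqueous formation constants suggest. Reagent ions drop about three times as much as PbCl⁺, probably because the PbH₂PO₄⁺ produced still ionizes HCl.

But that requires a change in the reacting ions. My solution stays the same, and the gate acts after the chemistry, removing an equal share of everything. I expect both signals to fall to 70% and their ratio to hold. I'll divide as usual and report it without further correction.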